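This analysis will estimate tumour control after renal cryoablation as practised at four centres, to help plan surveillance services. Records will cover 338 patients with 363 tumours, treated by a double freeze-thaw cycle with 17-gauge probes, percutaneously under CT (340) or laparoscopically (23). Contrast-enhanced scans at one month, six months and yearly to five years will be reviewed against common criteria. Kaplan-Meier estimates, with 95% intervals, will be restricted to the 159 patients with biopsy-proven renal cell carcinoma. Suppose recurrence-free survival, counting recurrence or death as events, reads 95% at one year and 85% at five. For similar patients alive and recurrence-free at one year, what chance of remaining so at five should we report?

The quantity wanted is conditional survival. Everyone alive and recurrence-free at five years was also in that state at one year, so the five-year estimate is divided by the one-year estimate. If that figure later proved wrong despite uniform scan review, two steps would deserve examination.

One is pooling laparoscopic with percutaneous treatment, since access, guidance and patient selection differ. However, laparoscopic cases make up only about 6% of tumours. Assuming a similar share among the biopsy-proven patients, even a 20-point difference in outcome would move the pooled figure by only about one point. The target is also practice at these centres, which includes both routes, so pooling is appropriate.

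The other is censoring, because common reading criteria cannot detect events in patients who stop attending. If a fifth were lost early and had twice the usual risk of about 10%, the estimate would be roughly two points too optimistic. Nothing here suggests losses that selective, and scheduled imaging with deaths counted as events leaves little reason to expect a larger distortion.

The chance to report is 0.85/0.95, or about 89%, for similar patients with biopsy-proven renal cell carcinoma who are alive and recurrence-free at one year. Its 95% interval should come from a Kaplan-Meier analysis restarted at one year among those still at risk. The remaining 11% or so represents recurrence or death over the next four years, so it should not be used as the recurrence rate alone when planning services.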